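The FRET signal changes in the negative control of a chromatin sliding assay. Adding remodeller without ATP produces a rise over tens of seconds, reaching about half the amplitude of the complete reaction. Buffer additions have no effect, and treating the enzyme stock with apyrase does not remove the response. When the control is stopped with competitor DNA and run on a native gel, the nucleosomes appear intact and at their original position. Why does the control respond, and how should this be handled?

The likeliest cause is remodeller binding, which can shift the linker DNA or alter dye brightness without sliding. With a dye on entry-side DNA, this can be slow and give a sizeable part of the full signal, so a gradual rise alone does not demonstrate ATP-driven movement. Apyrase argues against contaminating ATP, and competitor strips the enzyme before the gel, so a reversible change would leave no trace there.

Not every remodeller or construct responds this way, so check yours. The quickest test is to add competitor DNA in the cuvette once the control plateaus. A return to baseline supports binding. Then distinguish three versions:

1. The protein changes a dye's fluorescence, as often happens with Cy3. Test donor-only nucleosomes and excite the acceptor directly. If either responds, move or replace that dye.
2. Binding changes the DNA path or wrapping. Donor and acceptor will change in opposite directions while the single-dye controls stay flat. This is real FRET, and labelling elsewhere, such as an exit end with no linker, may avoid it.
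3. The enzyme clusters nucleosomes. Mix donor-only with acceptor-only particles and look for FRET. If it appears, lower the enzyme concentration or raise the salt modestly.

For routine measurements, preincubate enzyme and nucleosomes until the signal is flat, usually about five minutes, then start with Mg-ATP. Avoid simply subtracting the control, because nucleotide can change the bound state. ADP, AMP-PNP or an ATPase-dead mutant with ATP will help reveal that contribution.

If the signals remain entangled, quench timed aliquots with EDTA and competitor, then read FRET and confirm sliding on a gel. If your DNA dye has to enter the core, run unlabelled nucleosomes alongside, since the dye itself may impede sliding.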